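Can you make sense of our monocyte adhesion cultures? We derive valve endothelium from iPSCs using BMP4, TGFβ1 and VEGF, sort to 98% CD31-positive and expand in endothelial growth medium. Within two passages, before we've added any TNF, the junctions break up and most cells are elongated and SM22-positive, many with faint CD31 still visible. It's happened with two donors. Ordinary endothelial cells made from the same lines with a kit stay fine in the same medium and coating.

This looks like endothelial-to-mesenchymal transition, probably primed by the BMP4 and TGFβ1 in your differentiation, since both promote it. Faint CD31 in SM22-positive cells after a 98% sort favours conversion over contaminant overgrowth.

Start afresh, since converted cells may not recover. Alongside your current recipe, specify monolayer progenitors for six days in E6 with only 100 ng/mL VEGF, continuing that dose afterwards. This suits progenitors made with Wnt3a/BMP4 then FGF2/BMP4. Yield and stability vary between labs, so check CD31 and nuclear NFATC1.

For your current recipe, stop TGFβ1 and BMP4 at sorting, then split with and without 10 µM SB431542, keeping VEGF matched. Passage gently, around 1:2 or 1:3, and compare VE-cadherin and SM22 across all groups after two passages. Preserved junctions with either change would support this explanation, whereas separate CD31-negative colonies would call for a re-sort.

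Wash out the inhibitor about 24 hours before TNF and confirm VCAM-1 induction. If they still drift, sort straight into assay plates and test at first confluence.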